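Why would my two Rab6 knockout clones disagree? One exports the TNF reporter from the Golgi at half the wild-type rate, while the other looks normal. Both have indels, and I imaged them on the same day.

My best bet is that the normal clone still makes functional Rab6, since indels don't guarantee a null and Rab6 loss is expected to slow TNF export. In order of likelihood, I'd consider these causes:

1. One clone is an incomplete knockout. An in-frame allele, exon skipping or contaminating wild-type cells could preserve activity. Rab6A and Rab6A' also use alternative exons, so a guide in one spares the other isoform. Reclone if it is mixed, or retarget a shared exon.
2. The slow clone has an unrelated defect. Re-express Rab6A at modest levels, and discard the clone if neither it nor Rab6A' restores export.
3. The normal clone has adapted, possibly through Rab6B. Check by qPCR, and knock down Rab6B if it is expressed.
4. The difference reflects sampling or reporter load. Compare cells of similar brightness over three independent days.

Start with a western using an antibody that sees both isoforms, alongside a wild-type dilution series so you know how little you can detect. Staining will reveal a mixed population, and amplicon sequencing will resolve the alleles. A quick functional check is Rab6 siRNA in the normal clone, because slowing would point to residual protein.

If it stays ambiguous, assay fresh knockout pools made with two independent guides about a week after editing, which avoids clonal quirks and leaves little time for adaptation.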